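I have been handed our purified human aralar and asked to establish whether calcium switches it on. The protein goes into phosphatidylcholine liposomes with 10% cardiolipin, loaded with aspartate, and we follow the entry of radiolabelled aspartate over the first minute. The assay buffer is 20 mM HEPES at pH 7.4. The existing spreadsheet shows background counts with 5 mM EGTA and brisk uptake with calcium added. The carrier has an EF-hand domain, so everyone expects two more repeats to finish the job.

What catches my eye is cardiolipin in a buffer with no salt and no magnesium. Divalent cations supply counter-charges for those anionic headgroups, so EGTA changes the membrane as well as the protein. Uptake can vanish and return with calcium even in an unregulated carrier. More repeats would only reproduce that ambiguity. I need about 1.5 mM free Mg²⁺ in both conditions, and a construct without the sensor.

1. I will treat buffers with Chelex at 3 g/L before adding magnesium, and measure residual calcium by ICP-MS if I can.
2. I will strip the protein for 30 minutes with 50 mM each of EGTA and EDTA, then desalt into 5 mM EGTA. EDTA must go because it binds magnesium strongly.
3. I will reconstitute with 5 mM EGTA and about 3 mM ultrapure MgCl₂, keeping magnesium in the gel-filtration and wash buffers.
4. My calcium-free buffer will be 20 mM HEPES, pH 7.4, with 5 mM EGTA and 1.5 mM free magnesium. Total metal is free + total EGTA × free/(Kd + free), using the apparent Kd for my pH, temperature and ionic strength.
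5. For 1 mM free calcium, I will add about 6 mM CaCl₂ and readjust the pH. Calcium now fills the EGTA, so about 1.5 mM total magnesium suffices.
6. I will run the transport domain alone in both buffers. If it is inactive without calcium, I will titrate magnesium until uptake plateaus.
7. I will also test a folded mutant with alanines replacing the calcium-coordinating residues. Full activity would argue against magnesium or trace calcium activating that site.
8. I will normalise initial rates to moles of incorporated protein.

I can claim regulation only if the wild type still responds and neither control does. Membrane destabilisation is an explanation inferred from one carrier, so I would want a leakage assay before asserting it.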